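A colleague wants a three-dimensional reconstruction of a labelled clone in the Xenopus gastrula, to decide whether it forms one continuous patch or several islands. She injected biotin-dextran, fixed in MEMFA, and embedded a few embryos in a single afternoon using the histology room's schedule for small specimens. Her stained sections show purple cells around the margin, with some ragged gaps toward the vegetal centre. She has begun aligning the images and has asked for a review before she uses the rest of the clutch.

Give the remaining embryos **12–16 hours in pure xylene** before they go into wax. An afternoon schedule allows only brief clearing, which follows the textbook concern about brittle tissue. For yolk-rich early stages, however, overnight treatment is reported to yield better sections. It may be that alcohol leaves packed yolk too slowly for wax to enter after a short bath, but that mechanism is unproven.

The present stack cannot settle her question, because a gap through a continuous clone can make it look like separate islands. Nor do the gaps show that she used too much xylene. Incomplete dehydration, clearing or infiltration should be considered first.

For the repeat, embryos need a minimum of one hour in MEMFA and then 24 hours in 70% ethanol. She should dehydrate them for an hour in absolute ethanol and another in absolute isopropanol, and move them into xylene in the evening, at room temperature. In the morning they need one hour of paraffin at 65°C, followed by embedding and serial cutting at 8–10 μm.

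Her label will survive this. To reveal it, she should give the slides two minutes each in xylene, absolute ethanol and 70% ethanol, and rinse in Tris-buffered saline at pH 7.5. An overnight incubation in 1:5,000 streptavidin–alkaline phosphatase at room temperature comes next. After washing and equilibration in pH 9.5 phosphatase reaction buffer, colour is developed overnight with 10% BM purple at 4°C, away from light.

Since the improvement has only been described qualitatively, she should rehearse on spare siblings and confirm that the yolk mass and blastocoel roof hold together. If the timing needs adjusting, she can split a batch between clearing times, keep everything else equal, and score each embryo's fraction of intact sections. She should call two patches separate only where the tissue between them is present and unstained.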